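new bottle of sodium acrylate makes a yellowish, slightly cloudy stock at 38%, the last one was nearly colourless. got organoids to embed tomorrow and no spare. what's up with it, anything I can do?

It's most likely a poor batch. Sodium acrylate varies a lot between lots, and yellow colour with cloudiness suggests impurities or some polymerisation, often after moisture has got in. Pale yellow is usually usable, whereas deep yellow or milky stock tends to give soft or poorly expanding gels.

- Let it dissolve fully at room temperature, spin for five to ten minutes and pass the supernatant through a 0.22 µm filter. That removes haze, though not dissolved impurities.
- Cast a blank gel today with your usual recipe and fresh APS, then digest or denature it as normal and expand in water. If it sets on time, handles well and gets within about 10% of your usual size, go ahead.
- If it fails, borrow some powder or frozen monomer solution. You can also neutralise acrylic acid by slowly adding 10 M NaOH, on ice in a fume hood, to pH 7.5 to 8. Make it up to about 4 M, equivalent to your 38% stock, and test that too.

If nothing passes by tomorrow, fixed organoids will keep for several days in PBS at 4 °C, so hold off anchoring until you've seen the test gel. Send the supplier a photo and ask for a different lot, then store that desiccated at −20 °C and warm it before opening.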